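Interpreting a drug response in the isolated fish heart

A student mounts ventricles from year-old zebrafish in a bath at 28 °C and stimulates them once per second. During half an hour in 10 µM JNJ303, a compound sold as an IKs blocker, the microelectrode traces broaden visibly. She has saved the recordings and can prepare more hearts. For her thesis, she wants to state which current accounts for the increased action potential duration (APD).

The size of a prolongation does not reveal its source. JNJ303 has an IC50 beyond 100 µM on zebrafish Kv7.1/KCNE1, yet at the student's dose it can prolong APD80 more than chromanol 293B, a real blocker of that channel. Its effect is therefore probably off-target. The most useful questions are when the delay occurs and whether it grows after IKr is blocked.

First, measure APD25, APD50, APD80 and APD90, where each number is the percentage of repolarization completed. Use the mean of about ten beats before treatment and after 10, 20 and 30 minutes. Follow control hearts for equally long, since drift can rival a small response.

Second, take APD80 − APD25 in milliseconds for every heart. This approximates phase 3, which lengthens when IKr or IKs is inhibited. Expect around a hundred extra milliseconds with E4031, a few tens with chromanol, and little or none with JNJ303, whose delay comes early.

Third, divide APD25 by APD80. Blocking either current lowers this ratio, but JNJ303 does not.

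Fourth, reduce repolarization reserve, since shape cannot distinguish the two currents. Block IKr with 10 µM E4031 for 30 minutes, verify a steady new baseline, and introduce the test compound while E4031 remains. Chromanol's percentage effect roughly doubles, whereas JNJ303's stays about the same.

Fifth, voltage clamp oocytes expressing zebrafish Kv7.1 alone and with zebrafish KCNE1, as native channels may carry little KCNE1. Confirm the potency of every blocker or activator used.

The student should credit IKs only when waveform, reserve and channel evidence coincide. With APD80 alone, she should report a prolongation that cannot be assigned to IKs, avoiding both the phrase "consistent with IKs" and any inference about KCNE1. JNJ303's real target is unknown.

These expectations rest on few hearts, so small phase 3 effects could be missed, and she should run her own chromanol comparison. Embryos, other species and adrenergically stimulated hearts may behave differently.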